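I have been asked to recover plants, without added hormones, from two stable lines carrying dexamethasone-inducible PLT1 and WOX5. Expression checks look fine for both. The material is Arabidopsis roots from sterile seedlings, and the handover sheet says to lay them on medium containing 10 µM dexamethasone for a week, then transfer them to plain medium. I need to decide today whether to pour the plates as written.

Regenerants arise when dexamethasone activates PLT1 and WOX5 and redirects the development of the tissue. In tomato cotyledons and leaves, supplying it throughout the plate gives crowded globular structures that stall, so there I would put an alginate bead loaded at 10 µM on the upper surface. But my explants are Arabidopsis roots, which regenerate on 10 µM medium, either continuously or after a pulse of five to seven days. Beads are unnecessary here. I will pour the plates as written, transfer after a week and count the plants recovered.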